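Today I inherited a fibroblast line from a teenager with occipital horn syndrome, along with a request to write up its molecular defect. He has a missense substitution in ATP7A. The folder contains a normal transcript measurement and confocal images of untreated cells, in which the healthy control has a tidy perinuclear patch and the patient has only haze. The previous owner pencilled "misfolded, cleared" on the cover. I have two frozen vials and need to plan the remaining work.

I should get a Western blot before repeating that pencilled conclusion. The control's patch is visible because its ATP7A is crowded into the trans-Golgi network. An ordinary quantity distributed across the cell could give exactly this haze. Since the message is there, my working guess is a localisation failure.

First I will thaw the line alongside healthy and ATP7A-deleted fibroblasts. I will co-stain for a Golgi marker after bathocuproine disulphonate chelation and, on separate coverslips, after adding copper. If a Golgi patch appears and copper clears it, trafficking is regulated. If copper cannot shift it, the protein is trapped. Two blanks leave the question open.

In that event I will blot all three cultures together. A patient band matching the healthy one would rule out substantial protein loss, and I would write "fails to concentrate in the trans-Golgi network".

A poor band would send me back to the RNA. I would remeasure it and also sequence an RT-PCR product across the affected exon, because a skipped exon can hide behind a normal total. Only with both results normal would I pursue instability, by growing flasks at 30 °C and 37 °C and blotting them side by side. Extra protein from the cooler flask would favour misfolding.

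For activity, I will put the variant cDNA into Ccc2-deficient yeast, check that it is expressed, and look for growth on iron-limited medium. Yeast given cDNA skip the splicing step, so success there cannot guarantee working protein in his cells.

His milder disease would fit a dispersed, partly active pump, but that association is thinly supported and tells me nothing certain about his outlook or treatment. I would need surface labelling or fractionation to name the protein's location. Impaired dephosphorylation might explain a failure to return to the Golgi, but I would present that only as a hypothesis.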